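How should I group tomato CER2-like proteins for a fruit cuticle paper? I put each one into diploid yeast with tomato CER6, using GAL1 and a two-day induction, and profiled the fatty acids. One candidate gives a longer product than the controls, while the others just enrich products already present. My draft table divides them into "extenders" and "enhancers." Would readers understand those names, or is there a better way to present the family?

**Accepted answer:** The names are clear, but your data cannot yet support the second category. The same accessory protein can fall into either group depending on how the yeast is grown. Maize proteins, for instance, can simply enrich existing chains under GAL1 but yield new 30:0 under GPD. Your one positive does not show that the conditions suit its relatives.

Retest the panel with synthase and partner both driven by GPD from high-copy plasmids. Give the cultures 72 hours at 30°C in selective glucose, copying the entire regime because nobody has isolated the part that matters. Stay with a diploid whose own elongase is intact. Include vector-only, synthase-only and partner-only cultures, and inject dilute standards to establish that you can see minor products of 30 carbons and above. Reclassify any candidate whose pair makes a longer chain than all its controls, then verify it in a different diploid.

Tomato may not behave like maize, so show both regimes in your table, with amount and length listed separately. Label remaining negatives "no extension detected under these conditions."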